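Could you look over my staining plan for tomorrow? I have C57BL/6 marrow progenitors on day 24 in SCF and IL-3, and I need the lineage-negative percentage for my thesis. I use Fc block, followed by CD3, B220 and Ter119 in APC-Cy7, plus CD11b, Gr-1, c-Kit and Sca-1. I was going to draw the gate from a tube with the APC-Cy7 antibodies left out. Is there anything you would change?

By day 24 in IL-3, mast cells probably dominate. They bind antibodies nonspecifically, so your antibody-omission gate would call many of them lineage-positive. Instead, run your whole panel with the lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration, and gate above that tube's dim population. Add heparin alongside Fc block in both stain and controls, titrated to reduce background without dimming positives in fresh marrow. The evidence is qualitative, so add FcεRIα and a heparin-free isotype tube to confirm that the dim cells are mast cells and that heparin helps.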